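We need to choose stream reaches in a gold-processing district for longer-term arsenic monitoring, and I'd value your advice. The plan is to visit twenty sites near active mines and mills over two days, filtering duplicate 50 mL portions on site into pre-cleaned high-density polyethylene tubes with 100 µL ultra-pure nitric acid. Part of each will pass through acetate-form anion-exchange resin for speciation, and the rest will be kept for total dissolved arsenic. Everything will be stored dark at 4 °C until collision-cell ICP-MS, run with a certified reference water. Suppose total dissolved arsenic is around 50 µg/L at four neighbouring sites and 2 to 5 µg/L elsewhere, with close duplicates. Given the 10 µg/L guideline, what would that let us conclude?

Let's imagine we chose the wrong reaches despite close duplicates and a good reference result. The reference water never goes through field handling, so contamination could escape it. To add about 45 µg/L to 50 mL, though, we need over 2 µg of arsenic per tube. A speck of rich ore dust might supply that once, but hardly evenly across eight tubes at four neighbouring sites. The shared acid, filters and tubes also served the low sites, which caps their general contribution at a few µg/L. Carryover should be erratic or fade between samples. Field blanks are worth including, but contamination is an unlikely explanation.

We might also have an interference absent from the reference water. Chloride forms argon chloride at arsenic's mass, but the collision cell suppresses it strongly, and doubly charged rare earths would need exceptional concentrations to mimic 50 µg/L. Our acid gives roughly pH 1.5, which preserves dissolved totals well. It could alter the arsenic species or their retention on the resin, so that separation needs checking with spikes, but the total portion never touches the resin.

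Finally, we have only a two-day snapshot. Daily cycles commonly shift arsenic by tens of percent, far short of this tenfold or greater contrast. Storms, seasons and mill discharges could change it more, particularly lifting a 5 µg/L site above the guideline at another time.

We can conclude that the four sites form a real local hotspot, with dissolved arsenic about five times the guideline when sampled, while the others were below it in the dissolved fraction. We should prioritise those four reaches, adding an upstream reference, a downstream site and a couple of low sites, and sample across wet and dry seasons. The survey supports that choice, although it doesn't yet identify the responsible operation, exclude a natural source or measure particle-bound arsenic.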